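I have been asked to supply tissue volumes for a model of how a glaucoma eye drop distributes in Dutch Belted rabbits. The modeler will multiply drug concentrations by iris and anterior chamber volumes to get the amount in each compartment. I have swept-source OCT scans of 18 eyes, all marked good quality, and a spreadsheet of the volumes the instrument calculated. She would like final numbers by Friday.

These numbers come from outlines that software draws wherever returning light shows an edge. A pigmented iris absorbs that light, so its root and back surface fade, while its tip is hard to separate from the lens. I should therefore expect missing tissue despite the quality marks. Any percentage lost from iris volume will also be lost from her calculated drug amount.

In people, the shortfall is around 7-10%, while the chamber reads only about 1% high. I cannot assume that for rabbits, and adding the human allowance of 3-3.5 µL would be guesswork. I will correct all 18 eyes.

On each slice, I will first extend the root to the ciliary body junction, since peripheral area contributes most. Then I will fix the pupil margin, posterior pigment epithelium, angle apex and anterior lens surface, and get a second reader's check.

For N evenly spaced slices, I will compute V ≈ (π/N) Σ(A × r) across all 2N halves, using each area A and its centroid's distance r from the axis. Comparing these with the spreadsheet will show our own bias.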